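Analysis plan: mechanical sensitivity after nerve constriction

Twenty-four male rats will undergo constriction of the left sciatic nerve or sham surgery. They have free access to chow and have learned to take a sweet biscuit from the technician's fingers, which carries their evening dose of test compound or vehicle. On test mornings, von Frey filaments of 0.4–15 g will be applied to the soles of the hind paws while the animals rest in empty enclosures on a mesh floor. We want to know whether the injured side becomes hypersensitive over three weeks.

We will use the standard 0.4–15 g series and the usual up-down calculation, with no change to the procedure.

A heavier series is needed when the chin is tested in unrestrained rats that are eating. Rats investigate anything approaching the face, so they are trained to rear and feed from the tester's fingers. Thresholds taken that way average about 16–32 g and require filaments up to 40 g. The uninjured side's threshold can also climb after surgery, imitating hypersensitivity on the injured side. Our rats, however, receive their biscuit in the evening and are tested on the paw, at rest, with no food present. The ordinary paw range therefore applies.

The work will proceed as follows.

1. Habituate the rats to the enclosures and collect three preoperative baselines. Keep the tester blind to allocation.
2. At each session, wait until exploration and grooming have stopped.
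3. Starting at 2 g, press the filament perpendicular to the middle of the sole until it bends. Score a brisk withdrawal or flinch as positive, and repeat trials interrupted by walking.
4. Use the next weaker filament after a positive and the next stronger one after a negative. Collect six responses around threshold, counting from the two that first straddle it.
5. Calculate the threshold in grams as 10^(X + kδ), where X is log10 of the final force in grams, δ is the mean log step of the set, and k is Dixon's tabulated value for the response pattern. Assign 15 g and flag the reading if nothing evokes withdrawal.
6. Analyse log thresholds by surgery, treatment, side and day, allowing for repeated measurements within each rat.

A fall from baseline in the injured paw that exceeds any fall in shams will be reported as hypersensitivity, with the opposite paw shown alongside as usual.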